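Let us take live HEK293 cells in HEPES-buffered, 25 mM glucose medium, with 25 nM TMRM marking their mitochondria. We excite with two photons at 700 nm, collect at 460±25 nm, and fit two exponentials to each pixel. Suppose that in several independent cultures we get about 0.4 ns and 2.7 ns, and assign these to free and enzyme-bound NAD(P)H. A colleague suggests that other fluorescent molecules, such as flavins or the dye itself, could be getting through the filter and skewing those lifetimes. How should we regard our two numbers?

Both flavins and TMRM can be excited at 700 nm, so what matters is how many of their photons fall between 435 and 485 nm. To shift a two-component fit appreciably, a contaminant would need to supply roughly 5 to 10% of the detected light.

Flavins peak near 525 nm and have barely begun emitting at 485 nm, so perhaps 1% or less of their emission enters your window, against roughly 40% for NAD(P)H. They are also generally less abundant, and many are strongly quenched by their proteins. Even if their total output matched that of NAD(P)H, they would supply only a few percent at most, and 700 nm is a wavelength that favours NAD(P)H.

TMRM deserves a closer look because 25 nM understates what is in the mitochondria. The membrane potentials concentrate it roughly a thousandfold or more, giving tens of micromolar or above, against around a millimolar of NAD(P)H. It is far brighter per molecule, so its total emission could be a hundred times greater or more. Its lifetime of a few nanoseconds could also hide in your slow component. However, it peaks near 575 nm and emits essentially nothing below 485 nm, and a normal interference filter passes only about one part in 100,000 or less out of band. That leaves a leak of around a percent at worst, and probably much less. Imaging a dish without dye would settle any doubt about your particular filter.

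You can reasonably keep your assignments. The 0.4 ns component matches free NAD(P)H, and 2.7 ns lies within the usual enzyme-bound range, with neither likely to be materially skewed by flavins or dye. Just treat the longer value as an average over NADH and NADPH bound to many enzymes, since this filter cannot separate the two cofactors.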